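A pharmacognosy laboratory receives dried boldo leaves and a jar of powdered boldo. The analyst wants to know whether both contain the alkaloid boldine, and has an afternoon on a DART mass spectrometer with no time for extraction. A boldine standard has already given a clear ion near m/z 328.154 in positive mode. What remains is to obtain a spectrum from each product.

A DART signal arises when hot gas releases molecules from a sample and they are ionised on the way to the inlet. That same flow pushes on solids. Powder blows away readily, and a brittle leaf in forceps can scorch and flake. Fragments that lodge in the interface keep releasing compounds, so:

Observed signal = present sample + background + earlier deposits.

Preventing the last term requires a barrier that passes vapour and stops particles, for leaf and powder alike. Filter paper does this. Fold a 7 cm cellulose disc in half twice with gloved hands, load 10 mg of leaf or 20 mg of powder, and clamp it closed. Because the material gathers at the tip, that point belongs on the gas axis, with the source 3 cm from the inlet and the holder out of the flow.

Try 30 seconds of helium at 3 L/min, using 350 °C and a 50 V grid for leaf, or 200 °C and 350 V for powder. Empty cones before and afterwards reveal background and deposits respectively.

The barrier may cost up to about two thirds of the signal-to-noise ratio, and these settings are only starting points. Adjust height and temperature until triplicates all exceed a ratio of 3.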